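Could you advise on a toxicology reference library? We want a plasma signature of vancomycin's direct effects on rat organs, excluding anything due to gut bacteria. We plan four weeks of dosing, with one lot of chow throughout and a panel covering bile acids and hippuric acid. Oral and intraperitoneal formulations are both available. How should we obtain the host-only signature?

Diet often confounds hippuric acid, but your single lot of chow takes care of that.

The harder part is that you need a treated group in which one pathway stays untouched. If that group quietly engages the pathway, its contribution gets relabelled as background. In studies of detachment, for instance, a calm nature video used as the control induces detachment itself and masks the effect under study.

Injection will look like your neutral option. However, repeated intraperitoneal vancomycin lowers secondary bile acids and hippuric acid much as oral dosing does, possibly through biliary delivery. You could end up cataloguing microbial changes as organ toxicity.

Run both routes against their own vehicles, sampling on days 7, 14 and 28, and assay faecal drug, community composition and kidney injury markers. Hippuric acid should fall either way and cannot sort the causes. Rising taurine-conjugated primary bile acids would suggest gut exposure, but flat ones prove little. If the injected profile clusters with the oral one and several secondary bile acids repeatedly fall, don't enter it as host-only.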